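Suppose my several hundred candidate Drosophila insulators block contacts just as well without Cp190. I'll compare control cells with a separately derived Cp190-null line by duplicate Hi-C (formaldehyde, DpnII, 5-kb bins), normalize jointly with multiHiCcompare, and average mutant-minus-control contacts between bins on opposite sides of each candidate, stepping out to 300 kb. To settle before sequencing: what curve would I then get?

If blocking is unchanged, contacts across each candidate are unchanged, so mutant minus control should sit at zero.

Could differences in depth or distance decay between the libraries create an apparent gain everywhere? They could in raw counts, but multiHiCcompare normalizes the datasets jointly with distance taken into account, removing those broad biases. Sampling noise and local quirks of the two lines have no consistent direction, and averaging several hundred sites shrinks independent scatter roughly twentyfold. A spurious rise would need a bias concentrated at the candidates, and nothing here suggests one.

I should get an essentially flat curve near zero out to 300 kb, with only small wobbles.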